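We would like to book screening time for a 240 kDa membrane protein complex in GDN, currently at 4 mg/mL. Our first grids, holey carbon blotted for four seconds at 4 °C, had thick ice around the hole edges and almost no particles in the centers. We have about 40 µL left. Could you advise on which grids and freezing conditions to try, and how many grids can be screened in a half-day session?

Your ice is probably too thin in the hole centers, pushing particles outward. I'd try these in order:

1. Use glow-discharged Quantifoil or UltrAuFoil R1.2/1.3 grids with 3 µL of sample, at 4 °C and 100% humidity. Blot for 2, 2.5 and 3 seconds at low force.
2. If the centers remain empty in good ice, concentrate 20 µL to about 8 mg/mL with a 100 kDa cutoff, bearing in mind that GDN concentrates too.
3. If particles stay scarce, try graphene oxide or 2 nm continuous carbon at 0.1 to 0.5 mg/mL, accepting some extra background.

A half day typically covers six to eight grids on an autoloader microscope, or three or four with side entry. Freeze about six initially, reserve the remaining sample, and bring your earlier images.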